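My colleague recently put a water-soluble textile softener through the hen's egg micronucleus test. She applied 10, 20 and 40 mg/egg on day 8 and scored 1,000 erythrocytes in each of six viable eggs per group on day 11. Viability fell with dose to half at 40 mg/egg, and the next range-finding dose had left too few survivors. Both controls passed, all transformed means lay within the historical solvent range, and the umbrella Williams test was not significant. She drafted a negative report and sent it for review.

Her conclusion stands. A day-8 negative becomes doubtful when strong toxicity holds the dose below about 1 mg/egg, since embryos may then die before they receive enough to form micronuclei. Such a result calls for new range-finding and a single day-9 application, with blood still taken on day 11. Her embryos tolerated 40 mg/egg, forty times that threshold, so the standard schedule was appropriate and no retest is indicated.

The remaining checks are routine. She tested three doses up to a limit set by survival, and the highest kept viability above the required 40%. She scored enough eggs and cells, the controls were acceptable, and neither the group means nor the statistical test suggested an effect.

Had the softener caused neither toxicity nor micronuclei, she would have needed analytical evidence of exposure, for instance from blood or allantoic fluid. Here, the dose-related loss of viability already shows that it reached the embryos.

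I would approve the report as negative in this assay at doses up to 40 mg/egg.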